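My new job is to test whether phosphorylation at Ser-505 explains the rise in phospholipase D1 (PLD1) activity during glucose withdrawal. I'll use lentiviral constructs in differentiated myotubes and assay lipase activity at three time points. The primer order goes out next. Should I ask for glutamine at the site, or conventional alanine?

My whole inference will hang on one altered residue. Functions share structure, so removing one can take another with it and make the first look indispensable. The YAP mutation used to prevent TEAD binding also weakens association with SRF, so TEAD gets credited with responses that don't need it.

My equivalent casualty would be catalysis. I'd see a flat time course and thank the missing phosphate, when the enzyme had never worked.

Alanine at 505 reportedly does kill basal activity, for no known reason, while glutamine spares it. I'll order S505Q. Since the evidence is thin, I'll first confirm that it equals wild type in fed cells, with expression matched and vector background subtracted. For an unexplored serine, I'd order both and choose on that assay.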